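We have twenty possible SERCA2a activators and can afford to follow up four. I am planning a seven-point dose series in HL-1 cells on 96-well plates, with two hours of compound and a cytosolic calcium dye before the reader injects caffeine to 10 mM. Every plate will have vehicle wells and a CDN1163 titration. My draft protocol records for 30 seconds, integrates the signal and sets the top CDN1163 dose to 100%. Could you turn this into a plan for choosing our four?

Your 100% wells are likely to be clearing calcium abnormally slowly. After two hours, CDN1163 raises the HL-1 caffeine peak but also prolongs half-decay dose-dependently, from a few seconds to nearly a minute. With RyR2 held open, decay mostly reflects the Na⁺/Ca²⁺ exchanger (NCX), and other activators can raise the peak while leaving decay fast. The long tail would inflate your reference integral, and perhaps its peak, making clean candidates look poor. Replace the integral with amplitude relative to vehicle, and check decay separately.

1. Pilot the top CDN1163 dose to choose the recording length, allowing two to three minutes. The evidence for slowing covers a narrow set of conditions, so see how large it is with your dye.
2. Collect 10 s of baseline, inject caffeine and read at least every 2 s. Leave the caffeine in, because SERCA contributes to decay after washout.
3. Calculate ΔF = peak − baseline, and score each well as 100 × ΔF / mean vehicle ΔF on that plate. Around 150% can be a useful effect.
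4. In every well, measure the time from the peak to baseline + ΔF/2. If the trace never gets there, report a lower bound.
5. Use the rise in amplitude across the CDN1163 titration only to confirm that the plate responds.
6. Plot amplitude and half-decay against dose, and flag marked slowing as confounded. Twice the vehicle half-decay is an unvalidated starting cutoff, so adjust it to your replicate scatter.
7. Rank by maximal amplitude and EC₅₀ at unflagged doses. List bell-shaped curves separately, and omit the EC₅₀ if there is no plateau.
8. Confirm the leaders by measuring thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, since reduced RyR2 leak could also fill the store. Potency and order may change.

Do not call a flagged compound an NCX inhibitor unless you have measured the exchanger directly.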